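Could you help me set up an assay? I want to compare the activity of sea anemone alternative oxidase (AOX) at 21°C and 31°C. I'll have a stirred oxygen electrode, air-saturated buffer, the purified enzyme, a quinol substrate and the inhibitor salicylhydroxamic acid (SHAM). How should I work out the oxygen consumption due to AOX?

The natural method is to subtract the inhibited rate, so ask what else the inhibitor could change. Subtraction misleads when a drug also shifts a second process contributing to the same signal. In whole, unstressed anemones, SHAM can actually raise oxygen use, making AOX's share look negative. Reports differ, so that needs checking in any work on live animals.

Your enzyme, however, is purified. The chamber holds no cytochrome pathway, no other oxidases and no animal whose energy demand could change.

Use ordinary subtraction. At each temperature, calibrate the electrode and record initial rates with vehicle and with saturating SHAM. Correct each with its routine enzyme-free blank, and report vehicle minus SHAM per milligram of enzyme.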